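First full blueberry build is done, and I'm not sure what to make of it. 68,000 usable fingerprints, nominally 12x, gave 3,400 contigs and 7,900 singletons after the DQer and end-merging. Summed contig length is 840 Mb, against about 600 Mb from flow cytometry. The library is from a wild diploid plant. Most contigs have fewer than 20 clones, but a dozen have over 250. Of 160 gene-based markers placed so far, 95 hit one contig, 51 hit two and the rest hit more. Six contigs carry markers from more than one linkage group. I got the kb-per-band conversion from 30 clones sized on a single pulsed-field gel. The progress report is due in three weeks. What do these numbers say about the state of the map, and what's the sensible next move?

You have a usable but fragmented first build, and my best bet is that the two haplotypes have often assembled separately. A wild, outcrossing plant, a map 1.4 times the genome size and 32% of markers hitting two contigs all fit. Each haplotype then has only about 6x coverage, which helps explain the small contigs. The 12% singletons are unremarkable.

The 840 Mb is itself uncertain, because any error in kb per band scales it directly. Size about 100 random clones over several gels. Meanwhile, sequence amplicons from both contigs for about 20 double-hit markers. Nearly identical copies suggest alleles, especially if the contigs share bands at a relaxed cutoff, while divergent copies suggest paralogs. Aligning BAC ends to a blueberry reference will help settle it.

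Treat the six contigs with mixed linkage groups as possible chimeras. Confirm their marker hits, since one stray clone often explains the conflict. Check them, the dozen large contigs and any with roughly 20% or more Q clones by BAC end alignment, highest Q fraction first. High Q may not signal chimerism in every map, so compare some low-Q contigs. Where at least two clones anchor to each of two chromosomes, rebuild at stricter cutoffs or split by hand, since false joins sharing many bands can survive both the DQer and rebuilding. Deep stacks of clones over short distances suggest repeats or organellar DNA. Avoid loosening the global cutoff to approach 600 Mb, since that adds false joins.

Spend two weeks on these checks, then freeze the build and write. Report it as a draft with probable haplotype redundancy, giving the length as provisional and listing allelic contigs as linked pairs.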